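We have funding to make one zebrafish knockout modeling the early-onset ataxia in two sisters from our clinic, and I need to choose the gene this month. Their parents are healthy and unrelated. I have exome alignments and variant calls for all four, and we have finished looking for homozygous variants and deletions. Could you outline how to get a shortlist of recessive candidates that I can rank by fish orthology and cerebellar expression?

Start with the sisters alone. List every gene, known or unfamiliar, where they share at least two rare heterozygous coding or splice-region variants. Then use parental genotypes to phase and rank, favoring one variant from each parent. Requiring that pattern would silently remove the right gene if a parent's allele went uncalled, and you could build the wrong fish.

When neither parent has a call for a shared variant, inspect their reads before rejecting it, especially beside repeats, where carriers can be reported as homozygous reference. Confirm segregation by Sanger sequencing, then weigh orthology and expression.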